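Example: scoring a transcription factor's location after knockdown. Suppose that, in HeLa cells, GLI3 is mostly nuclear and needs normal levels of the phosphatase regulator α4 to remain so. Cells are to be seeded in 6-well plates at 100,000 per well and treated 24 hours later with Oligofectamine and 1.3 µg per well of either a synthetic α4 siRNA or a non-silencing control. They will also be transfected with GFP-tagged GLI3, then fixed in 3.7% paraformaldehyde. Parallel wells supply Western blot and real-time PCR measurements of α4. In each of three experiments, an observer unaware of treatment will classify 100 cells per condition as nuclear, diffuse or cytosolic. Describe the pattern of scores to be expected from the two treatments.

Control cells should score mostly nuclear, while α4 siRNA should give fewer nuclear cells and more diffuse or cytosolic ones in all three experiments.

GLI3 needs normal α4 levels to stay in the nucleus, so lowering α4, as checked by the blot and PCR, should shift it outward. Some treated cells will still score nuclear because siRNA uptake and depletion vary. Partly depleted cells are likely to look diffuse and strongly depleted ones more cytosolic, although the exact proportions cannot be predicted.

Could silencing of unintended, partly matching transcripts change this pattern? To erase the shift, the siRNA would have to hit another regulator of GLI3 location, in the opposite direction and strongly enough to cancel the loss of α4. Nothing suggests such a coincidence, and the dependence on α4 is given here, so the prediction holds. With 300 cells scored blind per treatment, counting error on each percentage is roughly three points, small enough for a substantial move out of the nuclear class to be clear.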